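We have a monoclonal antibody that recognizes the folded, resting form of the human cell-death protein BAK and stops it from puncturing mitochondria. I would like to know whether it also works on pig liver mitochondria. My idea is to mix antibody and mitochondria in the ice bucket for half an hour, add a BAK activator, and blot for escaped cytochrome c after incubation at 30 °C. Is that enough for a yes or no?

Pre-incubate identical mixtures on ice and at 30 °C before activating them together. Another antibody, 14G6, needs that warm step to block mouse BAK efficiently in fibroblast membranes, although ice suffices for human BAK. Should yours share this behavior in pig, cold testing would hide real activity.

At both temperatures, run human material and controls missing antibody, activator or both. Compare each sample with its own antibody-free partner, and use gentler warming if warmth alone releases cytochrome c. Two failures call for longer incubation, then more antibody, and a binding measurement. Keep ice if both block equally well, and switch if warm clearly wins.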